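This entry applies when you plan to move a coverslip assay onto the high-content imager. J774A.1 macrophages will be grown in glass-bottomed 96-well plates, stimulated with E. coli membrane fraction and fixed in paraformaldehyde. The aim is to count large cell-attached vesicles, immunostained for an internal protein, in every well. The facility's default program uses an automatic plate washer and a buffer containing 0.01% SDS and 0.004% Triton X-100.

1. Replace the default buffer, because it strips these vesicles even from fixed cells.
2. Permeabilize for 8 minutes at room temperature in PBS containing 0.0015% SDS and 0.0006% Triton X-100. This permits staining while leaving many attached.
3. Wash slowly by hand against the well wall, since washing may also dislodge vesicles.
4. Leave detergent out of the block, antibodies and washes to avoid further exposure.
5. Process all wells identically and record each count as a lower bound, because numerous vesicles are lost even this way.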